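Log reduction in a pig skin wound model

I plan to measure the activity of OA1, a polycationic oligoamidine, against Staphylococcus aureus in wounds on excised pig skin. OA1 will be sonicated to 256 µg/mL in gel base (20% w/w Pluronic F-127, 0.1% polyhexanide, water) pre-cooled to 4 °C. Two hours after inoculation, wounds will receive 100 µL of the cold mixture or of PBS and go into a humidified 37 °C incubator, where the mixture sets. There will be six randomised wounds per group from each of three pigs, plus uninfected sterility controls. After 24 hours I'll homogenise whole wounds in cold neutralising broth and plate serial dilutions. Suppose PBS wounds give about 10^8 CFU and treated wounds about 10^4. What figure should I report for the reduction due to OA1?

Your counts differ by four logs, but crediting that to OA1 against a PBS control assumes that the vehicle is inactive. Yours contains 0.1% polyhexanide, a cationic wound antiseptic used at that very concentration. That is 1,000 µg/mL, about four times your OA1 concentration and roughly a thousand times a typical inhibitory concentration for S. aureus. Each wound receives about 100 µg of it alongside 26 µg of OA1. Tissue binding will weaken it, but with treatment starting only two hours after inoculation and lasting 24 hours, it could plausibly account for several logs, or even the whole difference. Neutralising broth stops killing during recovery, but cannot undo what happened in the wound.

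The Pluronic layer could in principle restrict oxygen or nutrients, but it is a much smaller concern. F-127 is mostly water at this concentration and has little antibacterial activity, while S. aureus can feed on the tissue and grow with little oxygen. It is very unlikely to produce anything near a 10,000-fold drop.

You can report about a 4 log10 reduction (99.99%) for the complete OA1 and polyhexanide gel relative to PBS at 24 hours, but this design gives no figure for OA1 itself. Add wounds treated with the identical polyhexanide gel without OA1. The difference in mean log counts between that group and the full formulation is OA1's added effect. To measure its activity alone, compare OA1 in polyhexanide-free F-127 with plain F-127, and confirm that your broth neutralises both cationic agents.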